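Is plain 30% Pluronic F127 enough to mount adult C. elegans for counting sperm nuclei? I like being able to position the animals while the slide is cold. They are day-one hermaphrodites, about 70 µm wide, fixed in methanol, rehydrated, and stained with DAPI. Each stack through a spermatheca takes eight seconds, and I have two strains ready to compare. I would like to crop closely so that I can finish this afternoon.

The large shifts in stacks of gel-mounted adults come from the animals' own crawling. A living adult moves on the order of 120 µm in five seconds, and still manages about 24 µm with 40 µm spacers. Holding it to 1–2 µm takes 30 µm beads that press it to about half its diameter, which it withstands well for ten minutes or so.

Your worms are fixed, so they cannot crawl, and plain gel is enough. Squashing them would only crowd the nuclei you want to separate.

Position them in cold 30% w/v F127, lower the coverslip gently, and let the slide reach room temperature so that the gel sets. Crop around the spermatheca with a small margin, cover its full depth, and count as you normally would, using the same settings for both strains.

Gel mounts get mixed reviews between labs, so take two consecutive stacks of your first few specimens and confirm that the nuclei line up. Then carry on with the rest.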